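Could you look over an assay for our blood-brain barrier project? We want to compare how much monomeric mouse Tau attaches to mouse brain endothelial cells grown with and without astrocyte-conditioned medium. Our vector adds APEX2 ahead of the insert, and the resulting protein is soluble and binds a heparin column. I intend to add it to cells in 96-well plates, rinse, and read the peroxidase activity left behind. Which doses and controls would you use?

Your most useful addition is a second construct with APEX2 after Tau, which I would expect to become your working probe. At Tau's N-terminus, this 27 kDa enzyme can wipe out cell binding, seemingly because it hides a membrane-binding region. The repeats remain intact, so retention on heparin cannot clear your protein. Both culture conditions could read as blank and appear identical.

The effect is not established for your endothelial cells, so run this pilot.

1. Apply each fusion and free APEX2 separately at 50, 100, 200, 400 and 800 nM in serum-free medium.
2. Hold the plate at 4 °C for 30 minutes, then rinse with cold buffer.
3. Divide each reading by that preparation's specific activity, so that weak enzyme does not resemble weak binding.
4. Subtract the corrected free APEX2 value from each corrected fusion value at the same dose.

Compare your culture conditions using the orientation that gives a rising curve. A single flat curve points to the tag. If both are flat, immunoblot for binding of untagged Tau before blaming the cells.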